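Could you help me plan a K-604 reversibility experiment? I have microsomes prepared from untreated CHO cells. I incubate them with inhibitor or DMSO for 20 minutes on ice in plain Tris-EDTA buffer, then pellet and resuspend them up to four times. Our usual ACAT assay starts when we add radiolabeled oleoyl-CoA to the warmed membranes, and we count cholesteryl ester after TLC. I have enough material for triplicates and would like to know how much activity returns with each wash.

Your usual microsomal assay will answer this. Washout results become misleading when ACAT is inhibited in living cells, where unused cholesterol collects near the enzyme and drives extra esterification once the drug leaves. Those experiments require solubilizing the enzyme and assaying it in mixed micelles with excess cholesterol. You add the drug to membranes that are already isolated, cold and without added acyl-CoA. Neither set is appreciably consuming cholesterol or receiving more, so both enter the assay with the same supply.

1. Divide one microsome batch into triplicate inhibitor and DMSO tubes for zero, one, two, three and four washes.
2. Treat and wash the two sets identically, keeping them cold. The unwashed pair establishes the starting inhibition, so maintain its drug or solvent concentration during the assay.
3. Measure protein after the final resuspension, since each spin loses some membrane, and put equal amounts into the reactions.
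4. Warm to 37°C, add labeled oleoyl-CoA with albumin, and incubate for a fixed time. Confirm beforehand that product rises linearly with time and protein. Include heat-inactivated membranes as a blank.
5. Stop with chloroform:methanol (2:1), add cholesteryl oleate carrier, and run the extract on TLC in petroleum ether:diethyl ether:acetic acid (90:10:1). Count the cholesteryl ester band.
6. Calculate activity as (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed).
7. Express each result as a percentage of DMSO membranes washed the same number of times, and plot it against wash number.

A rise toward 100% shows that inhibition is reversible. If activity stays low, the compound may still be in the membranes, so try further washing before concluding that the enzyme is permanently inactivated.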